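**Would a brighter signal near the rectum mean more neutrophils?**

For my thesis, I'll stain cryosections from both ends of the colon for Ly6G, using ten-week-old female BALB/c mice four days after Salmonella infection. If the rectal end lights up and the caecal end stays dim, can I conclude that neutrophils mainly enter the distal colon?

No. In these mice, distal colonocytes express Ly6G themselves and stain strongly even without infection, whereas proximal epithelium shows little or none. You would see that contrast with no recruitment at all.

Add a conjugated antibody against neutrophil elastase to your fixed, permeabilised and blocked sections, incubate overnight at 4 °C, then wash and image by confocal microscopy. Include both ends of healthy colons. To find where neutrophils enter, count elastase-positive cells per tissue area and compare each infected segment with its healthy counterpart.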